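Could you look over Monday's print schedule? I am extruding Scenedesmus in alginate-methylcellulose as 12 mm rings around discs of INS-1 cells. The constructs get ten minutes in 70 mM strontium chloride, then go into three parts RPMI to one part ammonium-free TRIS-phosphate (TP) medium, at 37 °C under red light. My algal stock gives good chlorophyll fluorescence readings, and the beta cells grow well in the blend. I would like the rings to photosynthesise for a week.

Add one step. As soon as you remove the strontium, submerge each whole construct in your TP for five minutes, and only then change to the blend. Scenedesmus moved directly from that bath into RPMI-based medium can look normal on Monday and die over the following days, however suitable the ingredients seem. Brief exposure to its own medium prevents this, for reasons still unknown. Use a timer, because a quick rinse helps little. The evidence covers one strain, so on day four compare photosynthetic yield in soaked rings, unsoaked rings and rings kept in TP.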